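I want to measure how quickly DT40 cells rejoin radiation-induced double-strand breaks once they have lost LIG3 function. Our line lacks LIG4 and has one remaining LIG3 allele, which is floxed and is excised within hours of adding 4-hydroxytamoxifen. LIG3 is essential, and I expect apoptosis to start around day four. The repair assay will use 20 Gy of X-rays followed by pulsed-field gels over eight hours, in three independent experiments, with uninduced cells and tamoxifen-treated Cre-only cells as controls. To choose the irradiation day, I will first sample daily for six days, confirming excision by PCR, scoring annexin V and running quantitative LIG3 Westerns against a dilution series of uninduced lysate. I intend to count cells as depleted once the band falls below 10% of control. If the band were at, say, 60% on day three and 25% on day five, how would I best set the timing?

At 60% on day three and 25% on day five, the band wouldn't cross my threshold until about day seven, well after apoptosis begins. Dying cells fragment their DNA, which a pulsed-field gel would register as unrepaired breaks, and any cells that escaped excision would increasingly dominate the survivors. Waiting for 10% would make the repair curves uninterpretable.

But why would the band fall so slowly? DT40 cells normally double in roughly ten hours. If synthesis stops soon after excision, growth alone should dilute even a perfectly stable protein to a few percent or less by day three. To retain 60%, the cells must have almost stopped dividing, or must still be making something my antibody recognises. My dilution series rules out a badly nonlinear signal, but doesn't identify the protein. Enough unexcised cells to explain it should be obvious by PCR, and their share would rise with time.

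That leaves early arrest, unusually persistent message, a cross-reacting protein or a product of the excised allele. Removing floxed exons can destroy catalytic activity while leaving a shortened protein that retains the epitope and runs near the original. I can't distinguish these from the numbers given, but if growth continues, I doubt that the band represents active LIG3. Following it could make me pass over the days when cells are both healthy and deficient. Death on day four wouldn't establish the loss of nuclear activity either, since the essential role of LIG3 is in mitochondria.

I will therefore drop the Western threshold and aim to irradiate on day three, finishing the eight hours while annexin V should still be low. In the pilot, I will add cell counts to establish the dilution, and a ligase adenylation assay on nuclear extracts, which separates active LIG3 from LIG1 by size. I expect little activity by then, with moderate confidence, though results differ between laboratories on whether activity is lost before the band fades. If much remains, I can describe the result only as repair after partial depletion.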